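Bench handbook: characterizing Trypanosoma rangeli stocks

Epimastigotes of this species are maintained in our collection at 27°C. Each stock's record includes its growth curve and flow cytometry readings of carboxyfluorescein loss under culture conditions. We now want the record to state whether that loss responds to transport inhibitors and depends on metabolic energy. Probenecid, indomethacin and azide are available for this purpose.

1. Run loading and efflux at both 37°C and 27°C. In T. cruzi, growth temperature can obscure inhibition, probably because controls clear dye slowly.
2. Titrate around 7.5 mM probenecid or 600 µM indomethacin, since underdosing also conceals responses. To deplete energy, pretreat for one hour with 40 mM azide in glucose-free PBS.
3. Check viability and initial brightness, because warming may alter either.
4. Compare retention against each temperature's own controls before recording a negative. These conditions are borrowed from T. cruzi, so the paired arms must show whether warming helps here.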